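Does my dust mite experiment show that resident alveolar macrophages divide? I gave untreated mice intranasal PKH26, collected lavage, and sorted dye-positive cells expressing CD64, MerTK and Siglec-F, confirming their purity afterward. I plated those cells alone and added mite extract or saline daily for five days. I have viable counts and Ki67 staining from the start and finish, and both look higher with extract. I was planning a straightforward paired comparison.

Your paired comparison is appropriate. PKH26 becomes harder to interpret when allergen challenges take place in a labeled animal. There, dendritic cells can acquire dye for a short time and slip into the macrophage gate, so specificity has to be checked during the challenge week.

You purified the macrophages before they met allergen and cultured them alone. The wells have no dendritic cell population to receive the dye and no blood supply to deliver recruits. An extra harvest to look for labeled dendritic cells would add nothing.

For each well, divide the final viable count by the starting count, and calculate the Ki67-positive fraction of live, single cells. Detach all wells in the same way so that recovery is comparable. Average replicate wells, then compare extract with saline within each donor mouse or independent pool, reporting the difference and its confidence interval.

If both measures rise consistently, you can conclude that the extract promotes division of resident alveolar macrophages in culture. Whether it does so in an intact lung is a separate question.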